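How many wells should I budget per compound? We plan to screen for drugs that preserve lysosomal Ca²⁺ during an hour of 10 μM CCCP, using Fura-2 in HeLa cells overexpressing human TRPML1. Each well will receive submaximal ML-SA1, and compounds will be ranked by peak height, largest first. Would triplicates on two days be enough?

Best answer: Before counting wells, notice that your score passes through a channel that the stress itself stimulates. Where opening and supply both determine a signal, protecting the supply by calming the channel can make the signal smaller.

A compound that stopped oxidants from activating TRPML1 might therefore preserve Ca²⁺ and still rank below CCCP alone. More replicates would only reject it more confidently.

Even in overexpressing cells, CCCP raises the ML-SA1 peak while lowering the response to GPN, which roughly tracks content. This suggests tonic activity, with sensitization probably outweighing leakage. Budget separate wells for each probe, twelve per compound in your scheme, using Ca²⁺-free solution with 1 mM EGTA. Include vehicle and CCCP-only controls on every plate. Rank by recovery of the baseline-subtracted GPN peak toward vehicle, and let its variability in a pilot decide whether triplicates suffice.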